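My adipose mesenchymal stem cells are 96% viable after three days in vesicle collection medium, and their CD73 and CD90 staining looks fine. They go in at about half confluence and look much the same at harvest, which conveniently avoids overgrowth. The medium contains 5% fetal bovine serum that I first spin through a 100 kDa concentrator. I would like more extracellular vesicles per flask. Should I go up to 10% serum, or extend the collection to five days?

Your cultures are no denser after three days, which suggests that they have nearly stopped dividing. Viability and marker staining can both miss this. The likely cause is the concentrator, which traps most serum protein and much of its growth factor activity. Doubling the filtrate may still leave growth slow, and waiting longer replaces nothing.

Switch to polyethylene glycol (PEG) depletion, which gives comparable particle clearance with around fourfold more protein left. To 40 mL of untreated serum, add 10 mL of sterile 50% w/v PEG 6000. After a night at 4°C, give it 30 minutes at 1,500 × g, discard the pellet, and use the filter-sterilized liquid at 5%.

Experience with PEG serum is still slim, and laboratories disagree about 10% filtrate. Seed matched wells with those two and with untreated serum, remembering that 5% PEG serum equals 4% original serum. Count cells on days zero, three and five. Then judge vesicles per flask after subtracting each medium's identically processed cell-free blank. Any functional test also needs that blank and a PEG-only arm.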